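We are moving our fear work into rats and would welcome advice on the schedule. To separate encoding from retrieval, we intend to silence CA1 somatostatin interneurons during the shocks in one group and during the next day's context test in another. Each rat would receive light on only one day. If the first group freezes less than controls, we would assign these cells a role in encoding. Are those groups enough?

A freezing score reflects both what an animal stored and whether the test brings it out. Your encoding group learns with the cells silenced but is tested with them active. In mice, silencing hippocampal somatostatin cells during shocks leaves a fear association that surfaces upon renewed silencing, so a low score alone cannot establish failed encoding. Findings vary among laboratories, and you will need to find out whether rats behave this way.

About 24 hours after conditioning, test that group in the training chamber and a new one, balancing which comes first. Use the original light settings for 5 minutes off, 3 on and 2 off, and compare the lit period with the preceding 2 minutes. Test fluorophore-only rats and opsin rats shocked without light identically, and screen everyone for light responses before training.

A reversible rise in either chamber, unique to light-trained opsin rats, shows a stored association, though not necessarily a contextual one. Propose impaired encoding or consolidation only if recall is low, neither chamber shows a rise, silencing worked and controls learned.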